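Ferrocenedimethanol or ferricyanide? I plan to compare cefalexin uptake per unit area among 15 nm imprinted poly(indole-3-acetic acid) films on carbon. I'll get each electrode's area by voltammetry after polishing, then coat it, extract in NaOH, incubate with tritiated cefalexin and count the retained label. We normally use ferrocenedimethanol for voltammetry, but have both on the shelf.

Best answer: A fast probe alongside a very thin film raises the question of whether a signal has too much reserve to register a loss. Smooth muscle cells, for instance, can keep their full calcium response despite substantial kinase inhibition, probably because they need little of the enzyme. With these films, ferrocenedimethanol reacts so freely after extraction that rebinding hardly changes its current, whereas ferricyanide stays hindered and reports it.

That problem requires binding to be inferred from current through the film. Yours comes from radioactive counts, and your probe only ever meets bare carbon. For an area measurement, a current governed wholly by diffusion is exactly what you want.

So keep ferrocenedimethanol, whose kinetics are less sensitive to the state of the carbon surface. Record several scan rates, obtain the area from the Randles–Ševčík equation, and divide the bound drug by it.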